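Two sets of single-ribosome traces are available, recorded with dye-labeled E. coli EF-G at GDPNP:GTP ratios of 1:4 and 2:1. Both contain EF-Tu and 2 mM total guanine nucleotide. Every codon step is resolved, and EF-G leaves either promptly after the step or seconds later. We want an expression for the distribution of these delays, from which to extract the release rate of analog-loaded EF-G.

The obvious model shares one slow lifetime between the datasets. That fails if EF-G can change nucleotide while on the ribosome.

1. Assume that release requires hydrolysis, and that GDPNP leaves the bound factor after an exponential wait with mean τ0.

2. Let the empty pocket refill rapidly. With R = [GDPNP]/[GTP] and relative analog capture efficiency a, the chance of receiving GTP is q = 1/(1 + aR).

3. GTP allows prompt departure, while GDPNP starts another wait. The probability of exactly n waits is q(1−q)^(n−1), whose mean is 1/q.

4. A geometric number of identical exponential waits sums to another exponential, so τslow ≈ τ0/q = τ0(1 + aR). The histogram at one ratio therefore looks just like simple dissociation. Yet with a = 1, the two mixtures give 1.25τ0 and 3τ0.

5. Factors that arrive carrying GTP add a fast component, giving p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). The weight f also depends on binding and stepping efficiency, so it need not equal the analog's share of the pool.

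6. Bleaching is an independent way to lose signal, so 1/τobserved = 1/τslow + 1/τbleach. It shortens the longest stalls most. Correct for it, or make τbleach about ten times τslow.

To apply this, add at least a third ratio, such as 1:1, and a GTP-only control, keeping 2 mM total. Fit each condition's step-to-departure delays by maximum likelihood with its own f and τslow, treating truncated delays as censored.

If f alone climbs with R, an intrinsic release rate describes the data. If τslow climbs too, exchange is supported, and each lifetime belongs to its mixture. Confirm that long events have continuous fluorescence, since gaps could mean that another EF-G took over.

Exchange has not been seen directly, and the linear formula is only a planning guide, so let the fitted trend decide.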